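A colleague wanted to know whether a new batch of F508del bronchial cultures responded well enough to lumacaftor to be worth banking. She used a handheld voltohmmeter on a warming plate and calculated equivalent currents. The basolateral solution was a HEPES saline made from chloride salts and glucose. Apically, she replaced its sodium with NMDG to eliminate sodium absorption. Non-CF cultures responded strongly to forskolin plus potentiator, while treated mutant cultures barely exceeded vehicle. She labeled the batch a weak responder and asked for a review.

The label is premature, because her solutions disadvantage the corrected cells specifically. Rescued F508del-CFTR gives considerably more current when the bath contains phosphate, and that gain needs apical sodium. She supplied neither and may have missed over half the signal. Wild-type CFTR does not share this dependence on phosphate, so the strong controls offer no reassurance.

Adding phosphate alone would not repair the assay. She should restore apical sodium and use amiloride to stop sodium channel current. Both solutions should then receive 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, with their 4.9 mM potassium deducted from the KCl. Calcium belongs in a separate stock, and the finished saline should be clear and at pH 7.4 at 37°C.

She can then retest all three groups in identical solutions and report CFTRinh-172-sensitive V/R as 100 × treated/non-CF, next to the vehicle figure.

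Support for this effect is still slim and comes from chamber recordings. Parallel inserts lacking only phosphate, with potassium, chloride and pH balanced, will show its size with her electrodes. She should keep the batch until those readings are in.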